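When recovery depends on a property that varies within the target, the material you keep misrepresents the material you had.

Standard doses of the crosslinker DSP, meant to preserve protein partnerships, send most of a fragment of the protein FMRP into the pellet when cell extracts are spun, probably by tying it into large networks. Only the soluble minority gets analysed.

Likewise, migration assays count cells clinging beneath a porous membrane. During long assays, some cross and then fall into the well below. A treatment that loosens their grip can seem to block migration, however many wells are counted.

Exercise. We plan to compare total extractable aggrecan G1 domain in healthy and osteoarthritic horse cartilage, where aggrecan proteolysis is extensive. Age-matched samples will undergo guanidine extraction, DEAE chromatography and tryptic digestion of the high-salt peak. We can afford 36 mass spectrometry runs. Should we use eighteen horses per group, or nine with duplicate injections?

Solution. Both designs examine just one portion of a mixed population, and repetition cannot restore what is consistently excluded. Glycosaminoglycan chains hold aggrecan on the column as adhesion holds cells on the membrane. G1 severed from those chains should elute early and, like pelleted FMRP, go unmeasured. Arthritic cartilage could thus look falsely poor in G1.

In aneurysmal aorta, this loss leaves G1 peptides weaker after enrichment than before. For cartilage that is only a suspicion, so spend twelve runs comparing extract and high-salt peak from three horses per group at equal peptide loading. Plot log2(peak/extract) in 50-residue bins, since whole-protein values can conceal falling G1 and rising C-terminal G3. Blot the early fractions for cleaved G1. Then devote the remaining runs to unfractionated extracts from additional horses.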